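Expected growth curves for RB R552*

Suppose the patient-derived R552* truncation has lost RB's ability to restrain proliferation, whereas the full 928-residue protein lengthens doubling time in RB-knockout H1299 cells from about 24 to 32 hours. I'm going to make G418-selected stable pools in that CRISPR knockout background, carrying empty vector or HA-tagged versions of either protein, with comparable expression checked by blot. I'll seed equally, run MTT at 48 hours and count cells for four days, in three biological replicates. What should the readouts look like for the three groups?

A stable pool expressing a growth suppressor tends to become enriched for cells that express little of it, since G418 selects only for resistance. That would pull the full-length RB curve towards the control. However, you are checking expression in the selected pools, and four days allows little further drift. Even if a tenth of the seeded cells had lost expression, that pool would expand about 8.8-fold instead of 8-fold, against 16-fold for the control. The contrast would remain clear.

Expect the empty-vector and R552* curves to overlap, with full-length RB falling steadily behind. Assuming exponential growth and room to divide, approximate counts relative to seeding are:

| Day | Empty vector | R552* | Full-length RB |
|---|---|---|---|
| 1 | 2 | 2 | 1.7 |
| 2 | 4 | 4 | 2.8 |
| 3 | 8 | 8 | 4.8 |
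| 4 | 16 | 16 | 8 |

At 48 hours, the background-subtracted MTT signal should be about 100% of the vector value for R552* and roughly 70% for full-length RB. MTT reflects metabolism as well as cell number, so it may not match the counts exactly, and an attachment lag would lower all the counts somewhat.

The twofold gap on day four should be the clearest result across your three replicates. With comparable protein on the blot, R552* tracking the empty vector indicates that the truncation has lost the ability to restrain proliferation.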